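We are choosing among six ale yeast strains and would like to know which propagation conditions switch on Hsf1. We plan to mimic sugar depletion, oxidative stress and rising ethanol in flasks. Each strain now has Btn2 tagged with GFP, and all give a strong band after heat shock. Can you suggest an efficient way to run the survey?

First add a synthetic heat shock element (HSE) driving lacZ to each background. Your bands establish only that Btn2-GFP reports heat. Tagged Btn2 and Hsp26 can register glucose starvation yet barely move with peroxide, whereas HSE-lacZ can have the opposite weakness. Btn2 alone could hide oxidative activation, and insisting that both types agree could hide the sugar response too.

1. Make separate HSE-lacZ and Hsp26-GFP derivatives, and keep cultures at OD600 0.2 to 0.8.
2. Try every reporter with every condition at several doses and times. Take peroxide into the millimolar range, and compare 0.05% with 2% glucose over several hours, expecting modest induction. Give mocks the same medium changes.
3. Normalize lacZ activity to total protein and GFP bands to actin, then calculate treated divided by mock.
4. Survey each condition with its reproducible responders, counting any one as a candidate. If none responds, write "activation not detected."
5. Mutate the responding promoter's HSEs to test Hsf1 dependence.

Findings differ between laboratories, and ale strains may behave differently again, so check the pairings in all six.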